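Free radical polymerization of dimethylaminoethyl methacrylate (DMAEMA) with the crosslinker methylenebisacrylamide (MBA) is used to modify cellulose dissolved in dimethylacetamide/lithium chloride (DMAc/LiCl). At cellulose:DMAEMA molar ratios of 1:3 and 1:5, separate microgel particles of the polymer, PDMAEMA, form. They are about 30 µm across and supply most of the PDMAEMA infrared signal. The ester-to-cellulose band ratio (1724/897 cm⁻¹) is roughly ten to twenty times higher in directly precipitated material than after the particles are separated out. If you simply precipitate in water, wash and read that ratio as grafting, you greatly overestimate it, even after five days of washing.

**What should I do instead?**

Before adding water, dilute the mixture fivefold with DMAc/LiCl, centrifuge at 1,448 × g for 10 minutes, and filter the supernatant through a 10–16 µm sinter. Then precipitate the filtrate in water, wash, dry and read the ratio. The pellet contains PDMAEMA with no cellulose detectable by infrared spectroscopy.

**Is the remaining signal grafted polymer?**

That is possible but unproven, since fine gel or trapped chains would give the same band. To estimate carry-over, process a blend of cellulose solution and separately polymerized DMAEMA/MBA as a blank. Calibrate with known blends before quoting mass percentages.

**Does this affect comparisons between radiation doses?**

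Yes. Gamma irradiation at 100 kGy more than doubles the ratio in unseparated material, but raises it by less than half in separated material. When assessing grafting, compare doses after separation.

**Where does this apply?**

It holds at 1:3 and 1:5, with or without irradiation. At 1:1, particles appear only after irradiation and are too sparse to give a pellet, and whether they inflate the ratio is unknown. With other monomers, crosslinkers or solvents, check before trusting an unseparated reading. If you only want to compare total PDMAEMA content, use unseparated material.

**How do I decide for my own mixture?**

When assessing grafting, separate by default. To see whether you can skip it, split a few millilitres of mixture. Precipitate one half directly, and dilute, centrifuge and filter the other before precipitating. Wash and dry both identically. If their ratios match and the filtrate shows no particles under dark-field microscopy, coarse microgel is not biasing your reading and you can skip separation. If the separated half reads much lower, separate every sample, and report the pellet too whenever it shows cellulose bands.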